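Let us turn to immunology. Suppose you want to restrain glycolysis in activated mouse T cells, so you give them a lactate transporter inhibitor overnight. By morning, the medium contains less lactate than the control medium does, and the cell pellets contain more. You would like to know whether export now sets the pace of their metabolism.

Those readings cannot tell you. Accumulated lactate can restore export, as in pancreatic cancer lines, but it can also slow glycolysis in mouse T cells. Slight cytoplasmic acidification, from drug or medium, slows glycolysis too. Labs disagree about compensation, so test your cells, including their lactate tolerance.

Load them with lactate, then remove it with drug still present. Permeability equals the initial rate of intracellular pH rise, times intrinsic buffering capacity, divided by [H⁺]in[lactate]in. Then follow output for about 16 hours. If sustained flux falls in proportion to permeability while intracellular pH holds steady, you have support for export limitation.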